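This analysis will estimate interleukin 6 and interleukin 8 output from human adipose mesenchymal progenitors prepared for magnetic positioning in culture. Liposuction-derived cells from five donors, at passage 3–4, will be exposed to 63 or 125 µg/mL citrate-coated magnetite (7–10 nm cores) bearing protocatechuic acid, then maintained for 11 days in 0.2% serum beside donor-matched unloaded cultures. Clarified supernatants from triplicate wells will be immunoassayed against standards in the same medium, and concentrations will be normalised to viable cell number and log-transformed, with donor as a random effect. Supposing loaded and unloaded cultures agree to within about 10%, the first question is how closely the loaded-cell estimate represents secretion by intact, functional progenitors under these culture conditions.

Agreement to within about 10% would be read as showing that loaded progenitors secrete much the same amounts of interleukin 6 and interleukin 8 per viable cell as their unloaded counterparts. Donor matching removes much of the large variation between individuals, and normalisation accounts for differences in growth or survival over 11 days. Each dose will be reported as a loaded-to-unloaded ratio with its confidence interval, using five donors as the biological replicates.

That reading could be undone if loading left the cells alive but unable to form fat or bone, so that they no longer counted as functional progenitors. For this to matter, the particles would have to cause a substantial loss of potency across much of the population while leaving both cytokines almost unchanged. Neither part is likely. Citrate-coated magnetite at these concentrations is within the range ordinarily used to label mesenchymal cells, which hold the particles in endosomes and lysosomes and generally remain capable of adipogenic and osteogenic differentiation. Moreover, the plausible routes to serious damage are oxidative stress and senescence, both of which tend to raise interleukin 6 and interleukin 8, often severalfold. Such injury would be expected to separate the two groups.

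A modest shift in differentiation efficiency remains possible, and cytokine measurements cannot certify potency. However, these cultures are never induced to differentiate, so such a shift would have little bearing on the quantity being estimated. Passage number and prolonged low serum do influence secretion, but both groups share them, and they are part of the conditions specified.

The straightforward reading therefore holds. The loaded-cell values will be taken as a good estimate of secretion by intact, functional adipose progenitors in 0.2% serum, to roughly the 10% agreement observed and subject to the confidence interval across donors.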